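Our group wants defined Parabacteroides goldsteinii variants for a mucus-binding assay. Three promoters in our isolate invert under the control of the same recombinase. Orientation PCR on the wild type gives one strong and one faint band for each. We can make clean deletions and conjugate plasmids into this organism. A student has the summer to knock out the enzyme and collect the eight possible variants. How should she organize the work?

She should make a single knockout and generate the other variants from it. Your faint bands suggest skewed switches, so directly isolated knockouts would mostly share the majority pattern. A variant needing three minority orientations might never turn up.

While making the deletion, she can clone the recombinase and a functional promoter into a vector that replicates in your isolate, and test that the vector is lost without selection. She should then conjugate it into the knockout. Plasmid-driven flipping can overcome the native skew, although that expectation is borrowed from one Bacteroides enzyme. Have her check all three switches by qPCR, and grow longer or change expression if any stays one-sided.

Once they are mixed, she should passage parallel cultures drug-free and genotype colonies that have lost resistance. For 95% confidence, she needs ln(0.05)/ln(1 − p) colonies, where p is the rarest variant's frequency. At 5%, that means about 60. Allelic exchange can supply any holdout.

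Before the binding assays, verify loss of vector and gene, retest orientations after passage, sequence the switches, and measure all three transcripts in every variant.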